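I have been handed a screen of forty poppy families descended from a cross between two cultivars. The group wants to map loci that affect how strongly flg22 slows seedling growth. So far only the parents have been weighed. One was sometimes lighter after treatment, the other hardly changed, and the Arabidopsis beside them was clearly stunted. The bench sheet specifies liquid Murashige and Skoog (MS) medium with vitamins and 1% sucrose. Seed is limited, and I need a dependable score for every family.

The sucrose on that bench sheet catches my eye. At 1%, it can mask flg22 growth inhibition in poppy, so both parents may be responsive and I could spend our seed mapping a difference that depends on the medium. The stunted Arabidopsis only tells me that the peptide is active, because Arabidopsis responds despite sugar.

I will therefore start with the parents, crossing 0% and 1% sucrose with water and flg22. The evidence for masking is limited and does not fully separate sugar from medium replacement, so I will use one MS strength and refresh none of the wells.

First I will germinate seed for two to five days on solid MS, where sucrose is acceptable. Then I will move seedlings into 24-well plates containing 500 µL per well of liquid MS with vitamins at pH 5.7, adding 5 µM flg22 or water. After five to seven days at 23–25 °C under 16-hour days, I will weigh at least eight seedlings per treatment. I will repeat the whole pilot independently.

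Percent inhibition is 100 × (1 − mean treated weight / mean mock weight), calculated separately for each parent, medium, and run. Without sugar, I should expect treated poppies to be roughly a quarter lighter, a smaller effect than in Arabidopsis.

The families will go into sucrose-free medium, provided it gives healthy controls and repeatable inhibition. If the parental difference disappears there, I will report it as medium-dependent, and we should reconsider the screen.

If one parent still seems unresponsive, I will check its reactive oxygen burst before calling it insensitive. For that I need luminol on leaf discs or Amplex Red on roots, since luminol on whole poppy seedlings can miss the response.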